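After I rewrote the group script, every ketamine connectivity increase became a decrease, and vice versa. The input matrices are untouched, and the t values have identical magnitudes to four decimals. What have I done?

You've almost certainly reversed the contrast, so one script tests ketamine minus placebo and the other tests placebo minus ketamine. That flips every sign while preserving the t magnitudes and two-sided p values. Look for swapped arguments in the paired test or subtraction, reversed contrast weights, or a changed reference level. In R, for example, "ketamine" sorts before "placebo" and becomes the reference by default.

Either version could be the wrong one, so take one strong edge and calculate its mean ketamine minus placebo difference directly from the matrices, checking the labels against the dosing records. The correct script will give a t value with the same sign. Set the condition order explicitly, keep that comparison as an automatic check, and regenerate any one-sided tests and figures made with the wrong direction.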